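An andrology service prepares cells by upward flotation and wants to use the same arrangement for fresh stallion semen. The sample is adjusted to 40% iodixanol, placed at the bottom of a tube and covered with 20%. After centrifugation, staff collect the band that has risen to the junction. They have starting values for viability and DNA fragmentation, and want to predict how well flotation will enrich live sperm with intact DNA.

Load the semen at 30% iodixanol, with 40% beneath and 20% above, and collect the 20%/30% junction.

This follows from buoyancy, since a cell rises whenever the liquid is denser than itself. Good stallion sperm mostly fall between 1.110 and 1.163 g/ml, while dead and fragmented sperm concentrate between 1.163 and 1.215 g/ml. In 40% iodixanol, at 1.215 g/ml, both rise. Neither floats through 20%, at 1.110 g/ml, so bottom loading should pool them just as top loading does.

Separation requires:

intact cell density < loading density < damaged cell density.

That points to about 1.163 g/ml, or 30%. Obtain it by diluting gel-free semen 1:1 in warm extender, then 1:1 with 60% stock. Use 2 ml per layer and spin at 1,000 × g for 20 minutes at room temperature. Skim off the malformed surface cells before taking the middle band, expecting roughly half the sperm.

These ranges rest on few animals. Assay each band against the starting sample to confirm that dead and fragmented cells went downward.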